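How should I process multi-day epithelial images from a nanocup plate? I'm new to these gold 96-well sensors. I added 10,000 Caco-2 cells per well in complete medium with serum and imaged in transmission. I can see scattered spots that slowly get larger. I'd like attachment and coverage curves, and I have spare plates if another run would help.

Best answer: Use a spare plate, because preparation will matter more than processing. The gold senses only what is almost touching it, and software cannot recover contact that never formed. Caco-2 cells normally stick better and give more signal on polyethyleneimine (PEI) than on serum-exposed gold, poly-L-lysine or collagen IV. Your 10,000 cells are also in the range that gives spotty signals, whereas 20,000 should be stable, though not necessarily optimal.

Put 50 µL of sterile PEI (100 µg/mL) in your wells, including cell-free controls, and allow two hours at 37°C. Do two sterile water washes, as leftover PEI is toxic. Let warm medium equilibrate, take a baseline, then replace it with 20,000 cells in 100 µL. Record four frames an hour for three days.

For processing, pick whichever channel changes most with sucrose standards, subtract the average cell-free background, and track area and amplitude. Expect a plateau near 72 hours, and stain to confirm coverage.

Not every lab sees this improvement, so leave a few wells bare at the same density and check.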